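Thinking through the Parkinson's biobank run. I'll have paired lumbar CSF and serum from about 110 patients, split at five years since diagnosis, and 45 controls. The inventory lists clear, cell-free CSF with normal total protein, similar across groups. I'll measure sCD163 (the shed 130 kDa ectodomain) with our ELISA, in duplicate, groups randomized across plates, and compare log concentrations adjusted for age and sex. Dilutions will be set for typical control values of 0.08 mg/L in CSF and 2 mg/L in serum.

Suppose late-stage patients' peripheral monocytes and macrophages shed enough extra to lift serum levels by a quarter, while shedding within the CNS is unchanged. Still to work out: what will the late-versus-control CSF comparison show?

Reading a CSF concentration as CNS production works for proteins made mostly within the CNS, sampled behind an intact barrier. It fails for largely blood-derived proteins such as albumin, so I need to see which kind sCD163 is.

Its CSF-to-serum ratio is 0.08/2, or 0.04. Albumin's is roughly 0.005 to 0.008 at these ages, and I'd expect a 130 kDa protein to enter passively at roughly 0.002 to 0.004. Blood would then supply about 0.004 to 0.008 mg/L, only 5 to 10% of the CSF total. Raising serum by 0.5 mg/L adds about 0.001 to 0.002 mg/L.

Could a leaky barrier or bloody tap enlarge that? For the extra serum protein to lift CSF by even 10%, transfer would have to be about 0.016, several times my estimate. Clear, cell-free samples with normal, similar total protein make that unlikely.

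I therefore expect essentially no late-versus-control difference in CSF. The rise would be roughly 1 to 3%, from 0.080 to about 0.081 or 0.082 mg/L, too small to resolve against between-person variation with these group sizes. The 25% increase should appear in serum, while CSF correctly reflects unchanged CNS shedding.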